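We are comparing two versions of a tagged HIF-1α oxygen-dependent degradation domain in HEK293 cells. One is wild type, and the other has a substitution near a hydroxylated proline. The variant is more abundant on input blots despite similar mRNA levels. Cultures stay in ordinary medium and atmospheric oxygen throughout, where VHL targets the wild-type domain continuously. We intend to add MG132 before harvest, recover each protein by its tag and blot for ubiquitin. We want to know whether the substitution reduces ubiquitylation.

**Design decision.** We will use MG132 as planned. Giving a proteasome or p97 inhibitor in advance is risky when the measurement depends on a later, stimulus-induced burst of ubiquitylation. Either drug can strongly suppress that burst, probably by tying up free ubiquitin before the stimulus arrives, so a protein can accumulate while carrying less ubiquitin. Our cultures receive no stimulus. The domain is already being modified and destroyed when the drug enters, and blocking destruction should enrich its conjugates.

**Procedure.**

1. Seed both lines at matched density, with untagged cells as a background control. Prepare three independent repeats.
2. Treat each line with 10 µM MG132 or an equal volume of DMSO for four hours.
3. Lyse in hot SDS buffer to inactivate deubiquitylases and release binding partners. Shear the DNA, then dilute to 0.1% SDS in buffer containing nonionic detergent and N-ethylmaleimide.
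4. Save an input sample and immunoprecipitate the tag from the remainder.
5. Blot for ubiquitin and the tag, keeping both signals within the linear range.
6. Subtract background and divide the ubiquitin signal by the recovered tag signal. Within each repeat, express the MG132-treated variant relative to the MG132-treated wild type.

**Control.** Laboratories report mixed effects of these inhibitors on conjugate yield, so we will confirm that MG132 strengthens the wild-type smear relative to DMSO before comparing constructs. The inputs should also show that it stabilizes the wild-type protein.

**Interpretation.** A reproducibly lower ratio for the variant will be read as reduced ubiquitylation. Similar ratios will lead us to examine other explanations for its abundance, including faster synthesis or slower delivery to the proteasome. We will report every repeat alongside the mean.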